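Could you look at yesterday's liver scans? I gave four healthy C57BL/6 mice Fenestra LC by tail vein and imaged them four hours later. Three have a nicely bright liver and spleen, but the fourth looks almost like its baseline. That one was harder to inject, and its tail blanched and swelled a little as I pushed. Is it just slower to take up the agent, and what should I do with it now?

It almost certainly isn't slow uptake. Resistance, blanching and swelling mean that the dose went into the tissue around the vein, where the emulsion is absorbed too slowly to give useful liver contrast. Record it as a failed injection and leave that scan out of your enhancement analysis.

Check the mouse today and daily for the next few days. Mild swelling usually settles, but call the vet if it increases, if the tail becomes dark, cold or ulcerated, or if the mouse chews it or seems in pain.

To confirm the miss, look at the tail if it was in yesterday's field of view, or include it in the next scan. You should see a bright deposit at the injection site. Also compare the heart and vena cava with baseline, since slow liver uptake would leave the blood bright, whereas a missed dose leaves it nearly unchanged.

If you still need this animal's data and your protocol allows another dose, let the tail recover for several days, ideally a week. Take a fresh baseline, because some agent may have reached the liver by then, and repeat with the same dose and four-hour delay as the others. If this was only a pilot, three good scans may be all you need.

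For the repeat, bring the agent to room temperature, warm the tail in water at about 38 to 40 °C for a minute, and use the opposite lateral vein, closer to the body. A 29 or 30 gauge catheter lets you test with a little saline before committing the dose. Inject over 30 to 60 seconds, and stop at the first resistance or swelling. A quick scan straight afterwards should show a bright heart, which saves waiting four hours to discover a miss.

If neither vein is usable, substitute another mouse. Intraperitoneal dosing can also enhance the liver, but its slower time course wouldn't be comparable with your other three.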